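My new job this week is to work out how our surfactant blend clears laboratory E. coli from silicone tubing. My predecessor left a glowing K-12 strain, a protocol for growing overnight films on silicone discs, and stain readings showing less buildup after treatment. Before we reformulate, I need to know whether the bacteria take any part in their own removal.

Most people would add 0.1% sodium azide and assume metabolism had stopped, but my cells might still respond. Salmonella biofilms in dilute broth take roughly 6% (w/v) for 2 hours. That may not transfer, so I will follow luminescence over time across 0.5–10% and pick the lowest dose that sustains darkness without stripping the discs. After pretreating, I will test blend and vehicle with azide maintained or removed. Clearance that resumes only after removal implicates active cells. Azide is highly poisonous, so I need the fume hood and no contact with acid.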